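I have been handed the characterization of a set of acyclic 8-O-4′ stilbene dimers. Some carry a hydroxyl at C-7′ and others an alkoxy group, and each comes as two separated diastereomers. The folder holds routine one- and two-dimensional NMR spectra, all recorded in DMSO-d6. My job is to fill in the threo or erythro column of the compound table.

The solvent catches my eye. In DMSO-d6, these diastereomers have nearly equal H-7′/H-8′ couplings, even as ethers, and ROE cannot tell them apart. I therefore need the carbon data. Within each pair sharing a substituent and recording conditions, I will find C-7′ and C-8′ from HSQC and HMBC, then provisionally write threo wherever both sit about 0.5–1 ppm downfield. That margin is slim, so I will rerun an alcohol pair in acetone-d6. My threo choice should couple at roughly 7 Hz against roughly 6 Hz, or the entries stay tentative.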